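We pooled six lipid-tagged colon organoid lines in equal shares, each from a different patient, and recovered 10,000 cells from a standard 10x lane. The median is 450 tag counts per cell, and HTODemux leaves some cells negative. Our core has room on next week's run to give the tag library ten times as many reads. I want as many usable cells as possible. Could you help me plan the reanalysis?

A quick rerun could show fewer negatives and look like progress while costing you good cells. Past an optimal depth, HTODemux and GMM-Demux increasingly label singlets as doublets. About 100 tag counts per cell usually suffices, so hold the order unless your library is noisy.

First, estimate doublets without the tags. At 0.8% per 1,000 recovered cells, your total rate D is 8%. Tags should reveal D × (1 − Σp²), where p is each line's share, or about 6.7%.

Next, run HTODemux and CellBouncer's demux_tags on the same barcodes at full depth and at 0.1%, 1%, 10% and 50% of reads, drawing each subsample three times. Doublet calls that climb past expectation indicate overcalling. Check whether those cells contain only one patient's genotype. Evidence for this effect is narrow, so your own curve must locate the optimum.

Prefer demux_tags or deMULTIplex2 for the final labels, then check for too few doublets and excess unassigned cells. Both hashSolo and hashedDrops with a lowered threshold can admit doublets, while default hashedDrops can leave good cells unassigned.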